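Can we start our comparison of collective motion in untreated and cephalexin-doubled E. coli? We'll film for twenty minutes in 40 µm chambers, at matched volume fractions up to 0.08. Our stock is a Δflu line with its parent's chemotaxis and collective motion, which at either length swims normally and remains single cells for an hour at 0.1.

Longer cells occupy more space, but matching volume fraction already accounts for that. A subtler issue with drug-induced shape changes is that they can bring changes in adhesion, which emerge in crowds. Cephalexin can strongly increase clumping through Antigen 43, for reasons unknown, so that stickiness gets mistaken for an effect of length.

That requires cells that aggregate under the recording conditions. Yours lack the gene for that adhesin, and stay dispersed at a higher density and for longer than you need. The line also behaves like its parent, so it is a fair stand-in. Start as planned, using this stock for both lengths and comparing them at each volume fraction, with no further adhesion controls.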